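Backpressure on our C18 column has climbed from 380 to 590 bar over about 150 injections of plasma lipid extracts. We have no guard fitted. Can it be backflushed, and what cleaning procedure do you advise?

Most C18 columns can be backflushed, but check the care sheet, because some sub-2 µm columns have a coarser inlet frit that can let packing escape. The likeliest cause is protein or particles on that frit, followed by lipid buildup. First replace the column with a union, and if the pressure remains abnormally high, look for blocked tubing or a blocked needle seat.

If reversal is allowed, run the column backwards straight to waste, disconnected from the detector. Otherwise wash it forwards. Start at a quarter of your usual flow, at about 40 °C, and watch the pressure because isopropanol is viscous.

Use 10 to 20 column volumes each of buffer-free 90:10 water/acetonitrile, acetonitrile, isopropanol and acetonitrile again, allowing extra time for the isopropanol. That is about 2 to 4 mL per step for a 2.1 × 100 mm column. Restore the normal direction, re-equilibrate, and check pressure, retention and peak shape with a standard.

An early pressure drop suggests particles, while improvement after isopropanol suggests lipids. If the pressure stays high or peaks split, replace the column.

To prevent a repeat, fit a guard or a 0.2 µm inline filter, spin reconstituted extracts at about 15,000 g for 10 minutes, and finish each batch with an isopropanol-rich wash.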